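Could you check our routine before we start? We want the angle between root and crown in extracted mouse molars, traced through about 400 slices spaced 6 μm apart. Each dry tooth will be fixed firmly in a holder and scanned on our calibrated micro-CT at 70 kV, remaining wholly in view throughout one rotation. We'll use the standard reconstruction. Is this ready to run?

An angle traced through hundreds of slices makes me ask how those slices were put in register. When they are acquired one after another, each can inherit the previous one's displacement and add a little more. Serial two-photon stacks acquire false tilts in this way, probably from repeated blade strokes, and embedded spheres are used to recover each plane's offset.

That accumulation requires different depths to be recorded at different times. Every one of your projections contains the entire tooth, and all the slices are computed in one coordinate system from those same projections. There is no succession of cuts or separately placed planes along which offsets could grow. Run the scan as written, and measure the angle directly in the reconstruction.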